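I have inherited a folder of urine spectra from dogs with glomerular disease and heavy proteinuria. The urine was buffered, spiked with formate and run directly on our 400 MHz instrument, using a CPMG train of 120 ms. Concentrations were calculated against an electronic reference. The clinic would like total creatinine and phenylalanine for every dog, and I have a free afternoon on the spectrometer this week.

I expect low readings, because CPMG discards protein-bound signal. Under fast exchange, broadening tracks that loss, but the slope of 0.567 per Hz belongs to 600 MHz and 80 ms, so I need my own.

I'll titrate 0 to 18 g/L albumin into about 6 mM TSP with formate, then regress protein-free area divided by observed area against TSP broadening. Broadening means half-height width beyond a matched protein-free standard, minus formate's corresponding increase.

Each metabolite's broadening in each dog then gives its multiplier from that line. I'll check several corrected estimates against methanol extracts.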